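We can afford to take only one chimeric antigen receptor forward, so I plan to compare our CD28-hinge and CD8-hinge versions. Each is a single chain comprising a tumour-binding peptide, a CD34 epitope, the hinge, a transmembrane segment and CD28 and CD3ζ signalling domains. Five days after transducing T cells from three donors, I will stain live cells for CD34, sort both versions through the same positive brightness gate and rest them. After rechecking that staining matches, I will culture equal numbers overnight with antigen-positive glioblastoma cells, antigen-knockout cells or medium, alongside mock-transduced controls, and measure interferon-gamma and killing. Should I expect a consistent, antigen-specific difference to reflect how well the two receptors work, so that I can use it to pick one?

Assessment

The main way a comparison like this misleads is that one receptor is simply present on more cells, or at a higher density. Here the CD34 epitope is part of the receptor chain, and staining live cells detects only what has reached the surface. We are therefore matching the receptor itself, which a separately expressed marker would not guarantee. Two populations can sit differently within one gate or drift afterwards, but the recheck after resting covers that.

Could the neighbouring hinge change how well the epitope stains? In principle it could, but both versions carry the same tag beyond an extended, flexible spacer, and both hinges normally form disulphide-linked dimers. We have no particular reason to expect equal brightness to conceal a large difference in receptor number.

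The sorting antibody could also cluster receptors and stimulate the cells. However, both versions receive the same treatment and then rest, and lingering activation would appear in the medium and knockout wells. Those wells would likewise expose signalling without antigen. Donor T cells may react to the glioblastoma line independently of the receptor, but the mock-transduced controls measure that, and comparing versions within each donor keeps donor differences out of the ranking.

Finally, the hinges may differ in reach, flexibility or association with other membrane proteins, changing how readily binding becomes a signal. Those effects belong to the receptor we would take forward, so they are part of what we want to measure. Overnight killing can saturate, but that would tend to hide a difference, and interferon-gamma gives us a second view.

Yes, we can be reasonably confident that a difference which holds across the three donors and depends on antigen reflects how well the receptors work against these cells at matched surface expression. We should run the comparison as planned and use it to pick one.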